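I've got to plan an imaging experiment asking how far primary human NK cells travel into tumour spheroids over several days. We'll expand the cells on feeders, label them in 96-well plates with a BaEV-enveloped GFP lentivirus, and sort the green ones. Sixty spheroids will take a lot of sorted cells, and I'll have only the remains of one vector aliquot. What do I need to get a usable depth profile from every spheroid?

The usual way to get more green cells is more vector, but five times the dose buys only about twice the transduction, and my aliquot won't stretch that far. Methylcellulose at 3 centipoise gives roughly five- to eightfold more instead, without measurably harming survival or killing. I'll take the published percentage for that viscosity with 56 kDa polymer and dilute a 3% stock to it, counting the cell and vector volumes. After 24 hours of transduction, I'll wash, expand, and sort on day nine, then divide the labelled cells equally among the spheroids.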